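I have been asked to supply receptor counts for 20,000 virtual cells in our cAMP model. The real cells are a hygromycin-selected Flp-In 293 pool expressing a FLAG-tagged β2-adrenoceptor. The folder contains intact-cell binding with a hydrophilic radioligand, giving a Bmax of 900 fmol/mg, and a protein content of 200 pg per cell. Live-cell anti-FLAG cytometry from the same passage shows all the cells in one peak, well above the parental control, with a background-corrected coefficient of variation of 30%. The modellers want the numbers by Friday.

I need a mean and a shape. The mean is 0.602 × 900 × 200, or about 108,000 surface receptors per cell.

Can I put the usual narrow spread around it? If all I knew was that the cells were Flp-In and survived hygromycin, I could not. Selection establishes only resistance, and with some receptors an uncloned pool runs from undetectable to very high expression. A narrow curve would then count too many cells as responsive and give each too few receptors, so I would have to try broad mixtures as well.

But this pool has been stained, and it forms one tight positive peak with nothing at the parental level. The stain comes from the same passage as the binding, and both report surface receptor. There is no negative fraction to model, so a single narrow distribution is right.

I will use a lognormal with σ² = ln(1 + 0.30²) = 0.086 and μ = ln(108,000) − 0.043 = 11.55. I will draw 20,000 values, check their mean and upper tail against the data, and send them over.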